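How do you know that something you left out is really missing? I ask because two quite different experiments stumble there.

In tobacco extract, you can omit the engineered enzyme that loads an unnatural amino acid for protein synthesis, and azido-phenylalanine still gets incorporated. The plant's enzymes probably take over, so obtaining product is no proof that your enzyme works.

With legumes, the trace of nitrate in a routine growth solution already turns down the genes for leghemoglobin, which carries oxygen in root nodules. Against such controls, nitrate's effect is understated. Both experiments have an input that nobody counted.

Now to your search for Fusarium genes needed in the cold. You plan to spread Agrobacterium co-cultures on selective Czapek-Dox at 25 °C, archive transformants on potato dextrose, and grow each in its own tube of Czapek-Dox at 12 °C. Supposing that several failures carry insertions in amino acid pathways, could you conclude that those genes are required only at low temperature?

Your word "only" rests on growth in a crowd. Bacteria and untransformed hyphae may do a mutant's synthesis for it, as the extract's enzymes seem to do the loading. Your warm plate would then be lightly supplemented, like the legume controls. Nobody can assure you that such feeding is the mechanism, but you risk describing a permanent nutritional requirement as cold sensitivity.

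Mutants recovered on minimal medium after co-cultivation sometimes cannot grow on it alone, and your screen would collect nearly all of those. Please test for auxotrophy before dismissing it. Start each hit afresh from one spore on rich agar, make sure no bacteria remain, and wash the spores you harvest. Spot equal numbers well apart on rich agar and antibiotic-free Czapek-Dox at both temperatures, with the parent. Read the warm plates after a week, allowing the cold ones longer. If a strain fails on warm Czapek-Dox too, and the relevant amino acid rescues it, report it as an auxotroph.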